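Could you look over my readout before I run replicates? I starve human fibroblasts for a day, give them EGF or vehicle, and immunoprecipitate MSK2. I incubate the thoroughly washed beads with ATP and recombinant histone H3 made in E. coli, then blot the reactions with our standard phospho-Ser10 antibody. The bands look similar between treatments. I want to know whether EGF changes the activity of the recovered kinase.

Your standard antibody suits this experiment. Such antibodies can mislead when the histones come from cells, because EGF-induced phosphate can sit beside dimethylated lysine 9, which prevents many of them from binding. Your substrate was made in bacteria and has no lysine 9 methylation, and your reaction supplies no methyl donor. The product is therefore the form your antibody recognizes.

Proceed with an ordinary kinase assay.

1. Run a reaction time course and choose a point where product is still accumulating linearly.
2. Include reactions without ATP, without substrate and with control IgG beads, plus active kinase as a positive control.
3. Block with BSA and collect unsaturated images.
4. Subtract background, confirm equal H3 input, and divide the phospho-H3 signal by recovered MSK2.
5. Divide each value by the vehicle mean, and estimate a confidence interval from independent cultures.

If the controls work and the bands remain similar, report no detectable change in recovered activity. Findings on growth factor signaling to H3 vary between labs, so try several EGF exposure times before generalizing.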